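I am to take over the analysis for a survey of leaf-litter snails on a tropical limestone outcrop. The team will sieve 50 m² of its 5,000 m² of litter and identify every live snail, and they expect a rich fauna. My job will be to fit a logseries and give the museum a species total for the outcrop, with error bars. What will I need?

Only 1% gets sieved, so the real standard error will be some three to five times Fisher's, even with perfect logseries abundances. I need the area-based variance, which restores roughly 95% coverage under that model.

From s species and n snails, I'll solve s = α ln(1 + n/α), then take ω = 50α/n and S = α ln(1 + 5000/ω). With U = S − s, x = 50/(50 + ω) and X = 5000/(5000 + ω), I get Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

I'll send the museum S ± 1.96√Var(S), saying that it assumes a logseries throughout the outcrop.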